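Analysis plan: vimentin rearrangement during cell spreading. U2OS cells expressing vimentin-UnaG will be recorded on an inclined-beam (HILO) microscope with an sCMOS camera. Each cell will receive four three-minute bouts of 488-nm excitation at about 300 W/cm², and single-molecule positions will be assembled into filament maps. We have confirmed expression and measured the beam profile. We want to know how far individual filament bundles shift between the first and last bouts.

Acquisition condition. All primary data will be collected with both an enzymatic oxygen scavenger and bilirubin. Aerated medium would appear to favour cell health and the photo-oxidation that makes UnaG blink. In practice it speeds off-switching roughly fivefold, so events are dimmer and many go undetected. Prolonged illumination can also immobilize unprotected cells, which we could mistake for stable filaments. Scavenging preserves blinking and protects cells, probably through reduced reactive oxygen species.

Preparation. The base will be phenol-red-free, high-glucose DMEM containing 2% w/v glucose and 75 mM HEPES, pH 8, to resist enzymatic acidification. Glucose oxidase (560 µg/mL), catalase (400 µg/mL) and bilirubin (initially 0.5 µM, within a range of 0.3–1 µM) will go in just before acquisition. We will use a large volume, omit ultraviolet activation and reducing agents, and restore growth medium after the final bout.

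Emitter density. Rates per second will be approximated by k_on = 0.12 × bilirubin (µM) and k_off = 0.02 × intensity (W/cm²). The emitting share, k_on/(k_on + k_off), is then about 1%. Crowding will be corrected by lowering bilirubin first and adjusting light second. Letting air in would forfeit photons.

Reconstruction. Frames will last 160 ms, for an expected yield near 1,200 photons per event. Precision of about 12 nm applies to immobilized molecules and will not be assumed for moving filaments. Any one-second maps will use high-density fitting. Because counts tend to settle at about half their starting level, a decline will not by itself be scored as disassembly.

Validation. Scavenger-free dishes will serve as a check on photon yield. Exposed and unexposed cells will be monitored for several hours for internal motion, morphology and viability staining, as an arrested cell may look intact. Our twelve minutes fall within the roughly fifteen that cells can be expected to survive, but that guidance rests on one line under epi-illumination. We will verify it for U2OS cells and HILO, and will not infer normal physiology from survival.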